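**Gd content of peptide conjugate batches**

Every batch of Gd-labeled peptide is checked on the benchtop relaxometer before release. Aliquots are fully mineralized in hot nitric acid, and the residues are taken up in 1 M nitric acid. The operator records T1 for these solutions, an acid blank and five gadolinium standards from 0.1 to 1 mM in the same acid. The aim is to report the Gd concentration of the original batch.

These readings arise because Gd speeds the relaxation of nearby water protons, adding to the solvent's own rate. As long as every Gd ion has the same surroundings and motion at every concentration, the added rate is proportional to the amount present.

That condition can fail for intact peptide conjugates, which may self-associate and tumble more slowly as concentration rises. They need r1 calculated sample by sample across about two decades. Here, mineralization has destroyed the peptide and chelator. Samples and standards contain the same dissolved Gd ions, so an ordinary straight calibration line is right.

1. Bring all tubes to the instrument's set temperature, because relaxivity changes with temperature.
2. Confirm that the blank, standards and digests were made up in the same acid, because the calibration applies only to that medium.
3. Measure each T1 in duplicate, allowing at least five times T1 between scans so that magnetization recovers.
4. Convert T1 in seconds to R1 = 1/T1, because it is the rates that add.
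5. Fit R1 = b + r1·c to the blank and standards, with c in mM Gd. One slope suffices because the relaxing species is the same throughout.
6. Inspect the residuals and check that b agrees with the blank, to catch pipetting mistakes or contamination.
7. Calculate c = (R1 − b)/r1 for each digest. Dilute any that exceed the top standard with the same acid and remeasure them, to avoid extrapolation.
8. Multiply by the total dilution factor, because the release value refers to the original batch. Average independent digests so that the reported spread includes preparation error.
9. Record the concentration with the field, temperature and calibration slope. Label that slope as belonging to Gd in acid, since it does not describe the intact probe.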